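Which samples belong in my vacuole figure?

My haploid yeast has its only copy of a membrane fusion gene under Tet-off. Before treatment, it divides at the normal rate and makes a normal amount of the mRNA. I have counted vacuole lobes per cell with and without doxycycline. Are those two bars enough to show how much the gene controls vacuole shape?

Best answer: You also need lobe counts from wild type and from your strain with a native-promoter copy added back, run together with and without doxycycline. Swapping the promoter may itself have fragmented the vacuoles, even with normal division and mRNA, and your two bars would show only the further damage. Compare untreated cells with wild type first. If they differ and the add-back closes the gap, report repressed over wild type as the total effect, allowing for any drug effect on wild type. Your current ratio could considerably understate it.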